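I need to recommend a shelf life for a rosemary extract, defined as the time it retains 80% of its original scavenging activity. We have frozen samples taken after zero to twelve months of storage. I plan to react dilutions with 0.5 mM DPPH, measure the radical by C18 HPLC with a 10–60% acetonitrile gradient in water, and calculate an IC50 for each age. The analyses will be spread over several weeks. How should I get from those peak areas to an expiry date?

A DPPH peak from a water-rich gradient shows what remains after both the extract and the separation have consumed radical. The separation can take a few tenths of a millimolar, sometimes more, so at 0.5 mM you could lose half or all of your control. Your IC50 values would be too low, and variation in the loss between sessions could mimic or conceal ageing.

1. **Fix the reagent concentration before thawing anything.** Inject extract-free methanolic DPPH at 0.5, 1, 1.5, 2, 2.5 and 3 mM with the intended gradient and volume. Use no acid, which interferes with separating the radical from its product, DPPH-H.
2. **Locate the plateau.** Follow the ratio of radical at 517 nm to the earlier-eluting DPPH-H at 330 nm. Adopt a concentration where this area ratio has become steady and the detector is still linear. Expect roughly 2.5 mM, though that guidance comes from just one column. Reassess if the column, gradient or injection volume changes.
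3. **Rescale the reactions.** To reach 2.5 mM, add one part extract to five parts 3 mM DPPH and allow 50 minutes. Choose extract doses that bracket half inhibition, and use the same DPPH level for every age.
4. **Calibrate each session.** Look at the intercept, since an excellent R² can coexist with heavy loss. Convert 517 nm areas to concentrations, staying within the standards, then compute inhibition as 100 × (control − sample)/control. Raw areas can overstate it about 1.1-fold even at 2.5 mM.
5. **Verify the assay.** An inactive compound such as flavone should keep its own peak and leave the radical's intact. If practical, confirm one result with less water at the start.
6. **Estimate the date.** Fit each IC50 and express retained activity as 100 × initial IC50/stored IC50. Fit that against storage time, and set the expiry where the lower confidence bound crosses 80%, within the twelve months you sampled.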